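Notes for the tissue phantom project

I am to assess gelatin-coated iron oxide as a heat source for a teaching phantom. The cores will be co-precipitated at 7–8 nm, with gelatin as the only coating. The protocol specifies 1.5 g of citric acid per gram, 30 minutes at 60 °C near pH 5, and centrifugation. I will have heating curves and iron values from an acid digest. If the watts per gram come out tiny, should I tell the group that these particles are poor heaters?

A watts-per-gram figure comes from two measurements that see different things. The temperature rise reflects magnetic particles, whereas the digest counts all the iron, including paramagnetic iron that contributes almost no heat. After this much warm citric acid and a spin, often about half the iron is nonmagnetic, and with gelatin alone it reaches nearly all. A tiny figure could therefore say very little about the magnetic particles that remain.

The acid probably etches the cores into complexes and ultrasmall remnants, though the spin may also remove poorly dispersed magnetic material. In either case, I have to measure the liquid I end up with.

First I'll pipette a known volume of it into a magnetometer holder, freeze it at 250 K, and record moment against field as far as 5.5 T. Next I'll take away water's diamagnetic signal, fit a line to the straight part at high field, and read its value at zero field. That is m₀, the spontaneous moment, which leaves out the paramagnetic iron.

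From there, magnetic oxide concentration is c = m₀/(σ × aliquot volume). For cores this size I can adopt σ = 50 A·m²/kg, per mass of bare oxide, with no gelatin included. Specific loss power is then heating power/(c × heated volume). A larger σ would raise the answer in proportion, so my assumption goes next to the result.

The digest becomes my cross-check. Magnetic iron is about 0.7c, and if that stays below total iron even at the lowest σ I can defend, the mass basis matters. Should I get no magnetometer access, I'll present the digest-based figure as a lower bound on particle performance.

Total iron is still right for saying how much heat we get per dose of iron put into the phantom. The group is asking about the particles themselves, so I'll answer per gram of magnetic oxide.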